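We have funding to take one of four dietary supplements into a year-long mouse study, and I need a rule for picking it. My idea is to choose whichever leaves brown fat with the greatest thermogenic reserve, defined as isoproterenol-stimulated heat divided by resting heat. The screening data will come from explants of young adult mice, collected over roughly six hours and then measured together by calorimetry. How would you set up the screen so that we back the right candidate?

The usual routine is to ice the explants and rank the ratios, but that rewards a damaged baseline. Six hours on ice lowers resting heat in mouse brown fat, by about half even in BIOPS buffer, while the isoproterenol response stays strong. A supplement could therefore win just because its group was dissected first. Keep every piece in DMEM at 37 °C from the moment it is weighed, which largely protects both measurements, and load within six hours. Choose your supplement from those warm-held samples, reading each ratio beside its absolute resting and stimulated heat per gram.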